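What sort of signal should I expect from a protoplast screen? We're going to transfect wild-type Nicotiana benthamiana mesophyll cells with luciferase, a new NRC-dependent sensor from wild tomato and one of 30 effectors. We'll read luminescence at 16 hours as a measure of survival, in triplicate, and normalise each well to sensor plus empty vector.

Notice that your reference wells, like your test wells, contain a foreign protein coupled to native partners. If that coupling is enough to start a pathway, the baseline already includes the response you hope to measure.

In leaves, some transferred sensors activate N. benthamiana's NRC helpers without an effector, and weakening the promoter doesn't reliably help. I can only suspect the same in your protoplasts. A quiet sensor should give a clear drop with its effector. Otherwise every well could be dim, with ratios near one, and you would wrongly conclude that nothing is recognised.

Compare raw luminescence with and without the sensor in wild-type and nrc2/3/4 cells. A drop only in wild type points to the resident helpers. In that event, use knockout cells and co-transfect sensor, effector and a wild tomato NRC. Select that NRC beforehand for preserving luminescence with your sensor while allowing a known sensor and effector to reduce it.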